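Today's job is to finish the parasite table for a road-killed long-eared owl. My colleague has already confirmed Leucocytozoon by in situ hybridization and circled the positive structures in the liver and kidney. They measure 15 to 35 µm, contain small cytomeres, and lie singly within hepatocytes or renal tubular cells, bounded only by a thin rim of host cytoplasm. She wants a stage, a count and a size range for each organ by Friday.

My first reading is that these are ordinary meronts. Is there any reason to distrust it?

Staging Leucocytozoon gets awkward when a structure is a few hundred micrometers wide, has a thick wall and shows no enlarged host nucleus. What seems to be one megalomeront can then be a crowd of meronts, with a vessel supplying the apparent capsule. For something like that, I would order smooth muscle actin staining and check for lining cells, red cells in the lumen and side branches.

Nothing she circled fits that description. These are all under 50 µm and sit individually in liver or tubular cells. There is no wall to identify, and an actin stain would use up tissue without changing my answer.

I will match each circle to the H&E, count each structure as one meront and measure it with the calibrated eyepiece. Then I will enter the totals and size ranges by organ, along with the area examined and any nearby inflammation. The existing slides are enough to finish the table.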